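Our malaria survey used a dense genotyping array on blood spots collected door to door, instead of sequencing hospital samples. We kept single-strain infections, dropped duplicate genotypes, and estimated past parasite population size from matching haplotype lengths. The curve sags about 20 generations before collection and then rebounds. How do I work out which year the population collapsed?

Matching haplotypes arise through shared ancestry, and neighbours can carry sibling parasites, whichever instrument types them. Segments younger than 1.5 generations can partly produce an IBDNe sag near generation 20, even when called correctly. Dropping duplicates leaves siblings, while longer cutoffs preserve their segments and worsen older estimates. Excluding those segments lifts much of the sag in simulations, but is hard without known ages. Reports elsewhere are mixed, so test that exclusion in a smooth simulated history at your array's density. Assign no year without outside evidence of collapse.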